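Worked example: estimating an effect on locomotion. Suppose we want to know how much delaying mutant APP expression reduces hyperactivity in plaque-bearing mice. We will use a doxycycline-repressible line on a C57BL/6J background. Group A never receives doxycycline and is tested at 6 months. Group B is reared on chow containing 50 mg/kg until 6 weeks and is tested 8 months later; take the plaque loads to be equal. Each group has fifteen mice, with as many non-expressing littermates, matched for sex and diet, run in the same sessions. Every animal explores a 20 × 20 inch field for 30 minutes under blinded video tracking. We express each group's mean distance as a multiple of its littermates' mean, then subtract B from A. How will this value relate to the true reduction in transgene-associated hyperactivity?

Follow a Group B mouse through the experiment. It spends its early development with mutant APP suppressed, then changes chow at six weeks. Doxycycline clears and expression rises over days to weeks. Residual drug would flatter your result if it still suppressed APP at testing, but eight months is far too long for that after this modest dose. The mouse reaches the arena expressing APP and carrying plaques, as you intend.

On the test day it is carried in, picked up and placed in an unfamiliar open space. It may hesitate, then it explores briskly and gradually settles. Its littermates experience the same things in the same sessions, so handling and time of day are largely accounted for. Could novelty make the controls so active that it hides the phenotype? They would have to stay near their maximum for most of the session, whereas normal mice habituate appreciably within 30 minutes. A mouse that keeps running has ample time and room to show it, and that failure to settle is part of open-field hyperactivity.

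The B mouse is also about three and a half months older than the A mouse, and may be a little heavier and less active. Its littermates have aged too, so a proportional slowing cancels in your ratio. If only the baseline fell while the excess distance stayed fixed, you would slightly underestimate the benefit. As a rough illustration, a 10% baseline fall would turn a B ratio of 1.5 into about 1.56, which matters only if A and B are already close.

Your value should therefore be a reasonable estimate of the true reduction in open-field hyperactivity at matched plaque load, with no large bias expected. Its units are multiples of control distance. Ratios of 3.0 and 1.5, for example, give a reduction of 1.5, which is 75% of A's excess activity.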